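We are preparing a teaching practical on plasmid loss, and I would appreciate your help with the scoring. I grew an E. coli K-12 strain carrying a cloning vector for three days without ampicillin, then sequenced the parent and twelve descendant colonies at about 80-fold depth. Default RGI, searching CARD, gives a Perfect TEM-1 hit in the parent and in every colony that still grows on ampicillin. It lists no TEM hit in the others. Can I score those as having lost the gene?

Yes, you can use those calls. Default RGI overlooks a real gene when the local variant differs enough from the reference to fall below the bitscore cutoff and be hidden as Loose. Your parent's allele is a Perfect match, so you already know that this pipeline detects the exact gene its descendants would inherit. Their growth on ampicillin agrees, too. A search of Loose hits is unnecessary here. Score colonies with the hit as retaining TEM-1 and the rest as having lost it, and put the software and database versions in your class notes.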